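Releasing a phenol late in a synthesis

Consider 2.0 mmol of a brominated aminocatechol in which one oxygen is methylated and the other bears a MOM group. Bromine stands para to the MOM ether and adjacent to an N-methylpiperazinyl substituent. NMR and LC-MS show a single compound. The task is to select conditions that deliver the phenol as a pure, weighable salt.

Generate hydrogen bromide from acetyl bromide and methanol, and isolate the phenol as its hydrobromide. The substitution pattern dictates this choice. An ortho amine and a para hydroxyl are thought to help protonate the brominated carbon, from which halide then takes the bromine. Ordinary methanolic HCl can consequently yield both the dehalogenated arene and a stubborn aryl chloride impurity. When bromide is the only halide, rehalogenation can return the intended compound.

Starting from the free base, make a solution in 20 mL of dry methanol at −60 °C. Add no electron-rich scavenger, which might consume bromine. Run in 0.60 mL of acetyl bromide slowly enough to contain the exotherm. Half an hour in the bath is followed by about 12 hours at room temperature. Confirm completion and remove the volatiles under vacuum, omitting aqueous workup.

The procedure's generality is not established, so a small trial should come first. Inspect it by LC-MS for ions 78 (debromination) and 44 (chlorination) below the ⁷⁹Br product ion, as NMR splitting cannot exclude the chloride. Base the yield on a salt formula determined by elemental analysis.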